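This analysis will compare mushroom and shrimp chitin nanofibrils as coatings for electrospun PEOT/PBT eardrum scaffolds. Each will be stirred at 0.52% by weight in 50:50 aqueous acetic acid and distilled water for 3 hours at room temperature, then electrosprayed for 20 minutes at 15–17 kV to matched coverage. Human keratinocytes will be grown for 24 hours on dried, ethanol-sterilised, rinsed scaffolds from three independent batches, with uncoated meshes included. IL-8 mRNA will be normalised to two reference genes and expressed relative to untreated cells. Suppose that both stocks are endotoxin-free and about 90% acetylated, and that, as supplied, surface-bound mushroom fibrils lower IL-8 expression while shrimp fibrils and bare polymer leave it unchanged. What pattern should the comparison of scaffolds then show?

I know how the fibrils behave as supplied, so what I need to decide is whether processing changes them. The acetic acid catches my attention first, because dissolving or deacetylating the fibrils could erase the difference between sources. But chitin that is 90% acetylated is crystalline and insoluble in aqueous acetic acid, unlike chitosan. Substantial deacetylation usually takes hot concentrated alkali, and appreciable chain hydrolysis takes much stronger acid or heat. Three hours at room temperature should mainly protonate the few free amines and help dispersion. Any glucan covalently attached to the mushroom chitin should largely survive too.

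I also wonder whether the coating reaches the cells intact and free of acid. Electrospraying deposits fibrils without appreciable heating, and drying, ethanol and rinsing should remove the volatile, water-soluble acid. Some loose fibrils may wash away, but dried chitin is insoluble in both liquids and tends to cling to a fibrous mesh. I would need to lose much of the mushroom coating to abolish its effect, and nothing here suggests such a loss.

So I expect the original pattern to carry over. Mushroom-coated scaffolds should lower normalised IL-8 mRNA at 24 hours, while shrimp-coated and uncoated meshes should both stay near the untreated level, a relative expression of about one. I cannot predict the size of the decrease from these facts, but with coverage and acetylation matched and endotoxin absent, I would attribute it to the mushroom fibril preparation.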